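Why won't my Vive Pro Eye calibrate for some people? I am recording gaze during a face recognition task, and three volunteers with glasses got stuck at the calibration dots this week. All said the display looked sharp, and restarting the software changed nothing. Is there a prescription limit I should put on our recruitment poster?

Check the fit before restricting recruitment. Glasses can fold the rubber flaps at the headset's bottom against its lenses, hiding the infrared illuminators even when the display looks fine. Hold those flaps down as you ease the headset on, and confirm they stay down every time. Warm the headset beforehand so that neither set of lenses fogs, then recalibrate with glasses on. This generally works, though the evidence is informal, so invite your three back to see. Validate against known targets afterward, because glasses still reduce accuracy and precision.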